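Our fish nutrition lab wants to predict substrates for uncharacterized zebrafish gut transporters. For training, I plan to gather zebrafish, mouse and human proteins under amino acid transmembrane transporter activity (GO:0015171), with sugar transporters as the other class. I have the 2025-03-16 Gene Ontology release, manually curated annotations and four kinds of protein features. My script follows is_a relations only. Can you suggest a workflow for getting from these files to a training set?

The most valuable change is to exclude GO:0004970 and everything beneath it before you gather proteins. Your release files these glutamate-gated ion channels under amino acid transporters. They open in response to glutamate and conduct inorganic ions, so your model would learn receptors as examples of transport. Manual curation offers no protection, because the annotations are right and the error lies between two terms.

Vertebrates have many of these receptors. Humans have 18 genes for them, which could plausibly make up a tenth to a fifth of the human class. That is only an estimate, so count them in each of your species.

1. Export both roots and all their is_a descendants, showing each definition beside its directly annotated proteins.
2. Read every populated term. Accept it only if it implies that an amino acid, or a sugar for the second class, moves across the membrane. Follow any misfit upward to locate the faulty link.
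3. Calculate allowed terms = (root and descendants) − (misplaced terms and their descendants). If all populated sugar terms fit, leave that class whole.
4. Select proteins by direct annotation to an allowed term. Avoid ready-propagated downloads, where receptors may already carry the transporter label. Retain any protein with independent, valid transport evidence.
5. Summarize the classes by family, domain and additional functions, and look into unexpected groups. AMPA, kainate and NMDA receptors should be absent, while SLC1 glutamate carriers should remain.

For a second screen, standardize each of your four feature sets, reduce it to the components covering 95% of the variance, and fit an Isolation Forest. Read up on proteins flagged in two or more sets, without assuming they are mislabelled. This cannot replace step 2, because numerous similar receptors may not look like outliers. If you drop statistical outliers, do so only in training folds to avoid inflating your scores.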